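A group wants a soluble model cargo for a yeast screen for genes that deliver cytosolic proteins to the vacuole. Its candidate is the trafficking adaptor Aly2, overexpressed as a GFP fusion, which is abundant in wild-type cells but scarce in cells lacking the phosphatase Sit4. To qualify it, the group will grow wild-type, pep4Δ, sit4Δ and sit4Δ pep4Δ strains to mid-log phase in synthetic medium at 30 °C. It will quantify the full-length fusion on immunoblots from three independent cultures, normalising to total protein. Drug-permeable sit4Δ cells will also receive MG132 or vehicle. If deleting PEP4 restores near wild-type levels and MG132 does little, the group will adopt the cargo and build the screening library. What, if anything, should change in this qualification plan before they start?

Suppose the fusion passed both tests and the finished screen found no delivery genes. I would first ask whether it had ever entered the vacuole, because the plan infers that journey entirely from the strength of one band.

A strain lacking Pep4 has grown for generations with defective protein recycling. Its nutrient signalling might differ as a result, which matters for a protein whose level already depends on a nutrient-regulated phosphatase. Aly2 could simply stop being marked for destruction. I cannot work out from these facts whether that occurs, but it would give the same restored band, and neither replication nor MG132 would expose it.

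Real delivery should leave visible traces. GFP resists vacuolar proteases, so sit4Δ cells should show luminal fluorescence and release a fragment of about 27 kDa. Without Pep4, that fragment should diminish while intact fusion builds up in the lumen.

I would hold the library until imaging with a vacuolar stain shows that the rescued fusion is inside the vacuole. As a supporting check, I would probe the planned blots for Pep4-dependent free GFP. Cytoplasmic rescue with neither sign should disqualify the candidate. I am confident that abundance alone is insufficient, although only these observations can settle whether Aly2 is suitable.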